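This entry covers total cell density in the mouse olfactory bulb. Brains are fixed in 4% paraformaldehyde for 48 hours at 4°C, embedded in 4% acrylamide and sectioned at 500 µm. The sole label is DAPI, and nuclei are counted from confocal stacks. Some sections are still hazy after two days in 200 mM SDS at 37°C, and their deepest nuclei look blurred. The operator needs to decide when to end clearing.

Continue until the sections are clear enough to image. Extra time in SDS is a concern for immunolabeling, which tends to be best after one to two days and shallower by three, probably because protein epitopes are damaged. Here the only label is DAPI, which binds DNA and needs no epitope. Optical clarity is therefore a suitable endpoint.

1. Return hazy sections to fresh 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9, at 37°C. Remaining lipid scatters light and blurs deep nuclei.
2. Inspect them daily over a printed grid. Stop when the lines look sharp through the tissue or clarity no longer improves, since further incubation then gains little.
3. Wash for a day in PBS with 0.2% Triton X-100. This removes SDS, which can precipitate and interfere with staining.
4. Incubate in DAPI overnight with gentle rocking, protected from light, and then rinse. This gives the dye time to reach the interior.
5. Equilibrate in refractive index matching medium and mount with a spacer. Matching reduces scattering, and the spacer prevents compression from distorting density.
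6. Image one section from top to bottom before running the batch. Laboratories have mixed results with clearing schedules, so check for yourself that central and deep nuclei can be separated. If they cannot, review index matching and dye incubation as well as clearing.
7. Count nuclei in three dimensions and divide by the sampled volume. Correct for swelling using section dimensions before and after processing, because expansion lowers apparent density.
8. Record the clearing time and process comparison groups alike, so that preparation differences are not mistaken for biological ones.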